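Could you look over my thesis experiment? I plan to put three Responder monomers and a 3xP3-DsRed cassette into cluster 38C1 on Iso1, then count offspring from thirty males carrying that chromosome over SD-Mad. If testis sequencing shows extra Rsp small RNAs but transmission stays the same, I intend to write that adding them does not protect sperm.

That would be a false negative. With DsRed present, this insertion overexpresses Rsp small RNAs yet leaves drive unchanged. Without the cassette, it weakens SD-Mad drive.

Build the donor with loxP sites around the marker, remove it with Cre, and confirm by PCR that DsRed is gone and the monomers remain. Should you add a Kipferl knockout as support from the native locus, first show by replicated sequencing that it raises Rsp small RNAs in those males' testes. Write your conclusion from offspring counts repeated with the excised allele.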